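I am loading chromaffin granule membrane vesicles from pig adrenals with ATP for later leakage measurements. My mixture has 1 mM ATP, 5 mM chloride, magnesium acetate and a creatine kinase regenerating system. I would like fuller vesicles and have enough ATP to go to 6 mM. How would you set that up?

Most people would add more ATP to the same buffer, but that can leave transport underactivated, because the chloride optimum rises with ATP. At 6 mM ATP, test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, balanced with acetate. Subtract matched bafilomycin blanks and load at the peak. Expect roughly 10 to 20 mM, although that estimate comes from cattle and needs confirming in pigs. Avoid overshooting, since excess chloride shuts down uptake even while much of the membrane potential remains. Retune whenever you change ATP.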